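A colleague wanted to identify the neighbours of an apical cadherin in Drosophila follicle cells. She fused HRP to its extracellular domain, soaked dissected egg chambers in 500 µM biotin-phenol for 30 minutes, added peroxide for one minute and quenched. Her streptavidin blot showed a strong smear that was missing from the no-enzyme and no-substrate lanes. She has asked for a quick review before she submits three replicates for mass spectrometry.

She should hold the submission until she has seen where the biotin is. At this dose, the strongest labelling can fall on basement membrane, micrometres from an apical bait. Her controls would still be clean, because distant labelling also needs enzyme and substrate. She should try 500, 50, 40, 20 and 10 µM with timing and peroxide fixed, co-stain cadherin and biotin, and image the full epithelial depth. The replicates should use a concentration giving coincident peaks and reproducible signal. Any new compartment or sample preparation needs its own titration.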